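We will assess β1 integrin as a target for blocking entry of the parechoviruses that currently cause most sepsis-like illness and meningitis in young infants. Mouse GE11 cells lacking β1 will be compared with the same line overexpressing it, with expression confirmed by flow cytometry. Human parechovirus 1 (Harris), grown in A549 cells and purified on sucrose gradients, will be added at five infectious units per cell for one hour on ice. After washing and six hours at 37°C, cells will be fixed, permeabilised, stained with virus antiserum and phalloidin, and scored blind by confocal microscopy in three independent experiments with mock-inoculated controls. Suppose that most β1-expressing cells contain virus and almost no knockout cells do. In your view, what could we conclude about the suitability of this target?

The first question is whether the virus tested enters cells in the same way as the viruses to be blocked. Harris is a prototype strain of parechovirus 1, a type mainly associated with mild gastrointestinal and respiratory illness. It carries an arginine–glycine–aspartate (RGD) motif near the C terminus of VP1, through which it binds αv integrins, including αvβ1. Sepsis-like illness and meningitis in young infants are predominantly caused by parechovirus 3, which lacks this motif and is thought to enter independently of RGD-binding integrins. This difference is decisive, because the feature most likely to explain the result is absent from the clinically relevant virus.

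A lesser concern is that restoring β1 changes the spreading, adhesion and surface integrins of GE11 cells, while overexpression in a mouse line may exaggerate dependence on it. A nearly all-or-none difference is still most plausibly explained by a role in attachment or uptake. However, human cells offering αvβ3 or αvβ6 could allow even type 1 to bypass β1 blockade.

The result would therefore show that β1 supports attachment or entry of parechovirus 1 Harris in these cells. It would not establish β1 as a suitable target for infant sepsis-like illness or meningitis, and blocking its RGD-binding function would probably not stop type 3. Assessing that target requires recent parechovirus 3 clinical isolates, tested in susceptible human cells or intestinal and neural organoids with β1 knockout or blocking antibody. Infection should be measured with a readout validated for type 3, with Harris retained as a comparator.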